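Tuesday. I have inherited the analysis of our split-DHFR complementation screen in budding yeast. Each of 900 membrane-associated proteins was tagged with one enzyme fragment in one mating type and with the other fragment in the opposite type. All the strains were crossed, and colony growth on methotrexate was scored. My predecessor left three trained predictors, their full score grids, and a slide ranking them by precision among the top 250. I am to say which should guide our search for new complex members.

Crossing everything means each protein also met itself. Homomers should make that diagonal much denser in positives, so the slide may be rewarding a model for choosing it. Regrowing its picks would not tell me, because real homomers would grow again.

I do not know the gap for this assay, so I will compare self-positives/900 with other positive pairs/404,550. Then I will count self-pairs in each top 250 and its held-out hits. If all three have few, the precisions should barely move.

What matters most is reranking. I will remove diagonal and training pairs from every grid, remove homomers from the held-out positives, draw a new 250, and recompute precision and precision-recall area. A degree-product baseline, with results split by degree, will show whether hubs explain what remains. Homomer prediction gets its own comparison, against random and degree-ranked self-pairs.

I will recommend whichever model leads between different proteins, and test its masked list beside positive and random references. Any lead that disappears gets credited to homomer prediction.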